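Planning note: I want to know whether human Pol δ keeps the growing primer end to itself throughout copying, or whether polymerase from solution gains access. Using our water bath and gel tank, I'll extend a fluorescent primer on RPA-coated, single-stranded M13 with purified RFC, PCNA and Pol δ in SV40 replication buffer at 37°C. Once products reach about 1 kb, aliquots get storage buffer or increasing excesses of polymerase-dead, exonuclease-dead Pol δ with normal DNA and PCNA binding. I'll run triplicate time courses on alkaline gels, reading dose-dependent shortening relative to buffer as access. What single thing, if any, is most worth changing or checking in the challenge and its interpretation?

An alkaline gel reports the length of each labelled strand. If the original polymerase keeps exclusive hold of the primer end, strands already at 1 kb should continue growing despite the challenge. If an inactive polymerase can occupy that end, growth will pause and the products will be shorter than in the buffer control.

Shorter products could also arise from inhibited initiation, but adding the competitor after extension is established largely removes that explanation. Any late starters can be distinguished from the advancing population in the time course. Sequestration of free PCNA would not stop a polymerase that remained on its loaded clamp, and would matter chiefly if the complex had already come apart. Binding to the template ahead could create obstacles, but RPA coats that DNA and Pol δ prefers a primer junction. Degradation by the competitor is excluded by its exonuclease mutation, while appreciable contaminating nuclease would show as lost label or strands shrinking below their starting length. The storage-buffer aliquots account for added salt and glycerol.

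An absence of shortening could mislead if the mutant could not compete or if copying had already finished. Normal DNA and PCNA binding, together with increasing excesses, addresses the first possibility. Challenging at 1 kb leaves roughly 6 kb of M13 to copy, and the time course can reveal delays that a final sample would miss.

The assay cannot say whether the incoming enzyme displaces the resident, takes over while sharing PCNA, or binds after spontaneous release. All three, however, give polymerase from solution access to the growing end, which is the question posed.

The remaining risk of mistaking another effect for access is small, and nothing warrants a change. The challenge should go ahead as planned, with dose-dependent shortening read as access under these reaction conditions.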